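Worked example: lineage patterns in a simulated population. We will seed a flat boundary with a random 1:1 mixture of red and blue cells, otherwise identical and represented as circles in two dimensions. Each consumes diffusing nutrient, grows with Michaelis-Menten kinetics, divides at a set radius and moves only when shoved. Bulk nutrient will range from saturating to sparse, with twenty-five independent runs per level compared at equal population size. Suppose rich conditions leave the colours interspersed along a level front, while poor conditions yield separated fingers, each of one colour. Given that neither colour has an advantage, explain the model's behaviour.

I start by asking which cells get to divide. With abundant nutrient, growth extends deep into the population, so many cells of both colours contribute to each stretch of front. With sparse nutrient, the outermost cells consume it before it penetrates, leaving a thin active layer in which a few chance divisions or shoves can eliminate a colour locally.

Could two dimensions be creating the pattern? Lineages cannot pass over one another, so segregation is probably faster and sharper than in three dimensions. But the rich runs have the same geometry and population size, and they stay mixed. Dimensionality may shift the threshold and sector widths, but it does not account for the nutrient dependence.

I therefore read this as genetic drift at a thin growing front, amplified by diffusion-limited instability. A chance bump reaches more nutrient, grows faster and starves the neighbouring troughs, becoming a finger. Its tip descends from very few cells, so it soon carries one colour. In rich conditions, saturated growth gives bumps no advantage, and the thick active layer preserves both lineages along a level front. Position and luck pick the winners, so red and blue should capture fingers equally often across runs.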